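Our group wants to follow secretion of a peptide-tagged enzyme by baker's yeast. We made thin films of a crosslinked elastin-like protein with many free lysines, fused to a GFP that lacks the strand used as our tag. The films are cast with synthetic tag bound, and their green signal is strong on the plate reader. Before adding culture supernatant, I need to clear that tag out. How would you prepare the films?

Those lysines should decide your buffers. They make the film positive, and an emptied GFP exposes a pocket bordered by negative residues. After a conventional low-salt acid wash, the two may pair up during neutralization and obstruct the site. Your yeast would then seem to secrete nothing.

Use concentrated salt to weaken this attraction from the acid step until refolding is finished.

1. Immerse the films for 10 minutes in 100 mM glycine-HCl, 1.25 M NaCl, pH 2.0.
2. Transfer them directly through three washes of 100 mM sodium phosphate, 1.25 M NaCl, pH 8.0.
3. Leave half overnight at 25°C with 120 µM synthetic tag in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0. Give the rest buffer alone.

The working window for Ubx fibers is 1.0–1.25 M, but yours is untested, and salt can shrink elastin-like materials. Repeat from 0.5 to 1.5 M in 0.25 M increments, keeping the condition with the highest tag-to-blank ratio. Two dark groups call for more salt, and two bright groups call for less. Establish your detection limit before interpreting supernatants.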